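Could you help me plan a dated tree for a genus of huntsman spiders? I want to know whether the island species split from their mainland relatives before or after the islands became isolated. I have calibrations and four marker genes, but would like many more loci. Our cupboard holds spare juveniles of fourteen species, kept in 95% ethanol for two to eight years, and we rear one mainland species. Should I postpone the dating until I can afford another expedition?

Try the cupboard first, because waiting could mean overlooking the loci you need. Huntsman spiders can yield sequenceable RNA after years in 95% ethanol at room temperature. Good extracts provide a few thousand shared single-copy orthologs and about 90% of conserved arachnid (BUSCO) genes. If that percentage includes fragments, fewer genes will be full length, so count complete ones.

Choose a few stored juveniles of the species you rear, across your storage ages, and add a fresh one. Retain vouchers, as nothing remains of an extracted animal. Grind each blotted spider over liquid nitrogen and extract with 900 µl of TRIzol plus 8 µl of glycogen. Screen by capillary electrophoresis, noting how many pass, then sequence amplified cDNA. Assemble, remove prey and microbial sequences, and compare complete BUSCOs and ortholog numbers at the same depth.

If the stored juveniles come close, process the other species, allowing extras for failures. Date the tree with alignments of at least 200 amino acids and at most 50% missing data. Hold off on the expedition until you see the pilot.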